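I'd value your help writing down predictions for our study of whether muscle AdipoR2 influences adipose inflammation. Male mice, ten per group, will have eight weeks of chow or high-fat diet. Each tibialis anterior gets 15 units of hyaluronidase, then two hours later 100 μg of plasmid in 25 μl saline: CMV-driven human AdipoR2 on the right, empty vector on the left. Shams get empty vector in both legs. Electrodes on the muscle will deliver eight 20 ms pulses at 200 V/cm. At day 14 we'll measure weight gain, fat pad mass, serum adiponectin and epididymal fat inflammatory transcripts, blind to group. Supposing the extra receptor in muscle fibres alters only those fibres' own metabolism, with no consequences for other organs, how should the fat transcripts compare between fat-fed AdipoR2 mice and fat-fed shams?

If the receptor's effects stay within the transfected fibres, a difference in fat would need another route that distinguishes the two groups. One candidate is plasmid escape. A 100 μg dose is roughly 10¹³ copies, and 25 μl is a large volume for a muscle of roughly 50 mg, so some will leak. However, naked DNA in blood is degraded and cleared within minutes to tens of minutes, largely by liver scavenger cells that destroy it. Efficient liver expression requires something like a hydrodynamic injection of roughly 2 ml in seconds, about eighty times this volume. The permeabilising field is also concentrated between the electrodes, far from liver and epididymal fat. Changing whole-pad transcripts with a membrane receptor would require expression in an appreciable share of cells, whereas only traces are likely, even with hyaluronidase.

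A second candidate is inflammation from the procedure. Hyaluronidase, bacterial DNA and the pulses will injure and inflame muscle, but both groups receive 200 μg of DNA and identical treatment of both legs. The systemic response should fade within days, well before day 14. Human AdipoR2 could add an immune response absent with empty vector, but it closely resembles the mouse protein and is expressed in one muscle making up roughly 0.2% of body mass. Any extra spillover should be small beside the inflammation that weeks of high-fat feeding generate within a gram or more of fat.

Under the stated supposition, fat-fed AdipoR2 mice and fat-fed shams should therefore have essentially the same epididymal inflammatory transcript levels, with a ratio near one. Both should exceed chow controls for markers such as Ccl2, Tnf, Adgre1 and Itgax. Weight gain, fat pad mass and serum adiponectin should also match between the fat-fed groups. A clear reduction in fat inflammation would count against the purely local hypothesis.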